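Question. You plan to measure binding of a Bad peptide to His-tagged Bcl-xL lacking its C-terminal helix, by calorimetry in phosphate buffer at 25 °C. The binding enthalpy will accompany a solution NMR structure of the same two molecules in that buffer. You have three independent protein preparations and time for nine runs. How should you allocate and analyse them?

Model answer. Replication is useful only if the shortened protein represents the system of interest. Binding is underestimated when a test omits something that normally supports it, as when an antibody fragment misses a receptor lacking the drug that it also touches. Purified Bcl-xL, unlike Bcl-2, appears to need its anchor to inhibit the channel IP3R1, possibly for positioning at the membrane.

Such an error requires a supporting component that exists in the target system but is missing from the test. Here the target is the soluble NMR complex, which has neither membrane nor anchor, so nothing has been left out.

Use the anchorless Bcl-xL as planned. Give each preparation two titrations and one peptide-into-buffer blank. Subtract dilution heats, fit a single-site model, average the duplicates, and report the mean enthalpy and standard deviation across the three preparations.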